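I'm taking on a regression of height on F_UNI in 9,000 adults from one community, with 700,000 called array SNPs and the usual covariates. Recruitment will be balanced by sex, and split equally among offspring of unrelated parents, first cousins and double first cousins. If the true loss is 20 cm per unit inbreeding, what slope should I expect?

My predictor is itself an estimate, and estimation error shrinks a slope by its share of the predictor's variance. In outbred cohorts, that can leave F_UNI with a much weaker slope than F_ROH, from homozygous runs over 1.5 Mb, probably because chance matches at common SNPs reveal little about rare recessives. The evidence is mixed, and in such a cohort I'd check by comparing them.

But the error has to be a substantial share. My groups average about 0, 0.0625 and 0.125, giving a standard deviation of at least 0.05. Even chance scatter of 0.01 would contribute under 4% of the variance.

I'll run `--ibc` and fit F_UNI as planned, expecting about −20 cm per unit within sampling error, or 1.25 cm lost in offspring of first cousins.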